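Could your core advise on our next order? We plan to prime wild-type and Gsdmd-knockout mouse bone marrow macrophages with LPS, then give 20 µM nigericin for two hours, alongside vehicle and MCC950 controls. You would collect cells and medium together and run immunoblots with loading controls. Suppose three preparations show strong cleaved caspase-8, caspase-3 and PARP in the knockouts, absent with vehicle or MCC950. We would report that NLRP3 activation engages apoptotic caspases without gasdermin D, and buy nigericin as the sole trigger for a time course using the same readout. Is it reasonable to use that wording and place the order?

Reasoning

The first consideration is whether nigericin could produce these bands without NLRP3. As an ionophore, it disturbs potassium and pH gradients and can stress cells directly. However, MCC950 leaves that ionophore activity intact, so the loss of all three cleavage products with the inhibitor argues strongly against nonspecific toxicity. Their absence in primed vehicle controls likewise makes LPS alone or background apoptosis an unlikely source.

Sampling could mislead if pyroptotic wild-type cells released their proteins while knockouts retained them. Collecting cells and medium together addresses that problem, and loading controls across three preparations make a recovery artifact improbable. Wild-type cells might also lyse before apoptotic cleavage accumulates, but the proposed sentence does not claim that the pathway is unique to knockouts.

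The mechanism is also coherent. Without gasdermin D, rapid lysis is delayed, ASC specks can recruit caspase-8, and caspase-1 can promote apoptotic signaling through Bid. Two hours is a reasonable window for this, and cleaved PARP supports actual executioner caspase activity. Gasdermin E might subsequently cause lysis, which would complicate a claim about how the cells die, but the wording concerns only caspase engagement.

Finally, relying on one trigger would limit a claim that every NLRP3 stimulus behaves identically. Here the follow-up uses the same stimulus, cells and readout to establish timing, so it requires no such extrapolation, and a second agonist would be unlikely to change the purchasing decision.

Given the results described, the interpretation is very likely sound. The wording is reasonable, and the nigericin order and time course can go ahead as planned.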